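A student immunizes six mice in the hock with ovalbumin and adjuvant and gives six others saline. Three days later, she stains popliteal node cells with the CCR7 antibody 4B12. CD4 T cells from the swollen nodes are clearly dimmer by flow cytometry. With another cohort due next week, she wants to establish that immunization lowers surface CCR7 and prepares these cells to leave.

**1. Does dimmer staining establish receptor loss?**

No. Inflamed nodes may contain more CCL19, which hinders 4B12 binding while it occupies CCR7. Cells receiving a strong signal to stay can therefore look ready to depart.

**2. What should she do with the next cohort?**

She should split every mouse's cold suspension, including the saline controls, before staining. One half gets ice-cold 0.2 M acetic acid with 0.5 M NaCl to strip ligand, and the other gets a mock wash. She then immediately neutralizes with excess cold buffered medium, washes twice and stains identically, including viability dye and fluorescence-minus-one controls.

Evidence for this approach is limited and mixed, so she should first try 15–60 seconds on control cells loaded with CCL19 on ice. The right exposure is the shortest that restores staining while sparing viability, lineage markers and CCR7 on unloaded cells.

**3. How should she read the outcome?**

If immunized samples rise to match washed controls, masking is likely. If controls fall instead, she should suspect acid damage. A remaining gap calls for permeabilized staining and mRNA measurements. Any claim about departure also needs cell counts in nodes and target tissue, or an egress assay.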